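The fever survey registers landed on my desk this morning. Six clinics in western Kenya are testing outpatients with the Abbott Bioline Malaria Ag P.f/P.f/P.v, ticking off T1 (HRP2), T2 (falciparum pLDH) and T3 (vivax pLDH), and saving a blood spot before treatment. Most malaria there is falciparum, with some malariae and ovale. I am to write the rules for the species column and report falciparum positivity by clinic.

The rule that matters most concerns T2 with no other test line. Its label tempts me to enter falciparum, but this appears to be the usual result for malariae and ovale, probably because their pLDH shares epitopes with falciparum's. Most true falciparum also shows T1. Trusting the label would inflate my totals and hide two species.

I'll enter those rows as "malaria positive, species unresolved", without even a provisional falciparum label. They count toward overall positivity only. T1, with or without T2, goes in as falciparum, and T3 alone as vivax, though neither excludes coinfection.

The clinics should treat unresolved patients promptly under national guidelines, covering possible falciparum. I'll send their spots for four-species PCR and have anyone with ovale recalled to be assessed for relapse prevention. Until then, each clinic gets two falciparum figures, one excluding and one including these rows.

The evidence is limited, and laboratories disagree about this cross-reaction. I'll tabulate our patterns against PCR, species by species, to see whether it holds here.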